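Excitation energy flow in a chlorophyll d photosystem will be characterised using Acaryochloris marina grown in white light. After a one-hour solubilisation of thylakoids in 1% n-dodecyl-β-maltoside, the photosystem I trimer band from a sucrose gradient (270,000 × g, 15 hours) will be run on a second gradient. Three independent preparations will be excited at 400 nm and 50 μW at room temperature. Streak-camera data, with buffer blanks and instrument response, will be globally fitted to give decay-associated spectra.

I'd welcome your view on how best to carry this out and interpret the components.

Dodecyl maltoside releases the photosystems from the membrane, and sucrose gradients separate them by sedimentation, with the second run removing much of the material carried over from neighbouring bands. Global fitting then assigns a spectrum to each fluorescence lifetime. Paired positive and negative lobes indicate energy transfer between pigment pools, whereas an all-positive spectrum indicates net loss of excitation.

Residual photosystem II is worth considering, since it also contains chlorophyll d and emits in an overlapping region. To distort the trapping time, however, it would need substantial amplitude at a similar lifetime. Two gradients should leave it a minor constituent, and it decays mainly over hundreds of picoseconds to nanoseconds, compared with tens of picoseconds for photosystem I. The fit will separate it as a weak slow component, even if its long lifetime makes it conspicuous in steady-state emission.

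The design is sound. Keep samples dilute to limit reabsorption, stir or flow them, and detect at the magic angle. Record a short time window for transfer and trapping and a longer one to define the tail, then fit each preparation separately with the measured instrument response, probably using three or four components.

Assign any sub-picosecond rise to relaxation from the Soret band, and a few-picosecond component with opposing lobes to antenna equilibration. The dominant positive component, at roughly several tens of picoseconds, is photosystem I trapping. Attribute a small, much slower component to uncoupled chlorophyll or trace photosystem II.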